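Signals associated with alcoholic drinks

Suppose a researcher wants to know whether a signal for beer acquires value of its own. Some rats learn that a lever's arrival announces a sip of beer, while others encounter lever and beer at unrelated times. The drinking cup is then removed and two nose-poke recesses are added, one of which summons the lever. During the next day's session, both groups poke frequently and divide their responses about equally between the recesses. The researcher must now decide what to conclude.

A negative conclusion would be premature. Reinforcement by ethanol cues may show only in some later sessions, and only among sign-trackers, the rats that engaged the lever during conditioning. Give about four daily unrewarded tests, comparing active-minus-inactive scores between paired and unpaired rats, and between sign-trackers and other paired rats. Exploration might obscure early preference, but this is unproven, and brief habituation is no assured remedy. Laboratories differ: the delay comes from one, while others routinely obtain food-cue effects in one session without mentioning habituation. Establish the time course for beer directly.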